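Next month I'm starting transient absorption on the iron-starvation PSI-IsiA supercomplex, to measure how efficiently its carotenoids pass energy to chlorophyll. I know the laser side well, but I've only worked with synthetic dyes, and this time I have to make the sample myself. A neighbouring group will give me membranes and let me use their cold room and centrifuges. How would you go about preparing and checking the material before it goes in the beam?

I'd solubilize gently, purify on sucrose gradients and measure within a day or two. Your main concern is free pigment and detached IsiA, which distort the apparent transfer efficiency. Confirm that the membranes come from iron-starved cells, whose red absorption peak is shifted several nanometres to the blue, and ask for a few milligrams of chlorophyll so you can practise.

Work at 4 °C in dim light. Suspend the membranes at 0.5 mg of chlorophyll per mL in 25 mM MES at pH 6.5, with 10 mM each of magnesium and calcium chloride. Add dodecyl maltoside to 1%, mix gently for 30 minutes and spin at 20,000 g for 20 minutes. Load onto 10 to 35% sucrose gradients containing 0.03% detergent and run at about 150,000 g for 16 hours. The supercomplex is normally the lowest major green band, below PSI trimers. Remove the sucrose in a 100 kDa concentrator, sparingly, since detergent also accumulates. If the complex falls apart, try 0.5% detergent or the milder alpha anomer. If bands overlap, add size exclusion.

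Before using beam time, I'd make these checks:

- Run a gel for PSI and IsiA, and use negative-stain microscopy, if available, to see intact rings.
- Record 77 K fluorescence. PSI emission near 720 to 730 nm should dominate, while strong emission near 685 nm suggests uncoupled IsiA and near 675 nm free chlorophyll.
- Compare carotenoid to chlorophyll ratios by HPLC before and after an extra gentle gradient, along with absorption spectra scaled to the red band. Loose carotenoid absorbs the pump without transferring, making efficiency look low. It can stay with PSI even through two gradients, and a single HPLC run counts it with the bound pigment. If absorption at 350 to 520 nm falls while the red band keeps its shape, repeat until it levels off. Extra gradients could also remove IsiA or weakly bound carotenoids that do transfer, so recheck the 77 K spectrum and measure both stages if they differ.

Spin out aggregates and aim for an absorbance of about 0.5 at the red peak in a 1 mm cell. Keep it cool and flowing or moving. Start at a few nanojoules per pulse and run a power series, because this antenna annihilates far more readily than dilute dyes. Control the P700 state, typically with 10 mM ascorbate and 10 micromolar PMS, and compare absorption before and after each run.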